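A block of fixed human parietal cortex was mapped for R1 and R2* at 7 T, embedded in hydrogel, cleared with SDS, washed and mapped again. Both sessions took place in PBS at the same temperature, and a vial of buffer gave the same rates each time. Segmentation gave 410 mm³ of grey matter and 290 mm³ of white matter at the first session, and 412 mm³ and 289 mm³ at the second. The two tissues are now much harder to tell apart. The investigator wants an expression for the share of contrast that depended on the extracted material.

Begin with what sets a relaxation rate. In a simple approximation, tissue adds to the rate of its medium in proportion to the concentration of relaxing material:

R = Rm + A/v.

Here Rm is the medium's rate, A is the contribution that the material would make at the original volume, and v is the current volume divided by the original volume.

1. At baseline, v is 1. Subtracting grey from white cancels the medium, giving C(before) = A(white) − A(grey).

2. Extraction changes each A to A′ and may also change the volume. Therefore C(after) = A′(white)/v(white) − A′(grey)/v(grey).

3. Contrast can thus fall through either removal or dilution. SDS-cleared blocks often swell, sometimes to about three times their volume, which in this model would leave only a third of the surviving contrast visible. A swollen block should also be scanned after returning to its original size in 47.5% 2,2′-thiodiethanol (TDE).

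4. Evaluate v for this block. Grey matter gives 412/410 and white matter gives 289/290, both within 1% of unity. There is no dilution to undo. The PBS scans already match in both volume and medium, so a TDE session is unnecessary and would introduce solvent effects.

5. Set both values of v to 1. Then C(before) − C(after) = [A(white) − A′(white)] − [A(grey) − A′(grey)], which is the contrast associated with extraction.

6. Divide by the starting contrast to obtain the usual expression:

Fraction lost = 1 − C(after)/C(before).

Apply it directly to the existing maps, once for R1 and once for R2*.

The result covers everything that clearing removed. Before describing it in terms of lipid, check adjacent tissue for iron loss, which particularly affects R2*, and for lipid remaining in the slowly clearing white matter.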